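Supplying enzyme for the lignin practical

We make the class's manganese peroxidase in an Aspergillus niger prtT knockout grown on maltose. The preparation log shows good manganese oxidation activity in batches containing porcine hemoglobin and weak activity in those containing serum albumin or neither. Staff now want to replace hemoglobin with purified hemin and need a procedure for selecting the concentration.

Establish whether hemin works before choosing its concentration. It may do nothing, while heme-free soy or milk can replace hemoglobin entirely, even in this knockout. The albumin batches cannot settle the matter, because albumin recovers little of the benefit.

1. Autoclave soy protein and skim milk at 50 g/L for 15 minutes, but filter hemoglobin. Sterilization method affects yield.
2. Bracket 5 g/L soy and 7.5 g/L milk, matching each dose with hemoglobin for a fair comparison.
3. Add unsupplemented flasks and a fresh hemin series, alone and with soy. Other groups' outcomes differ, so our strain needs checking.
4. Keep 5 g/L casamino acids in all flasks to help control for feeding.
5. Use 25 °C, starting pH 4.5 and 200 rpm, since higher settings can lower activity. Measure on four successive days to catch late gains.
6. After blank correction, divide each protein's increase over unsupplemented medium by hemoglobin's same-day increase. Adopt a protein scoring near or above one if an undefined, cruder preparation is acceptable. Include hemin only if it adds activity.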